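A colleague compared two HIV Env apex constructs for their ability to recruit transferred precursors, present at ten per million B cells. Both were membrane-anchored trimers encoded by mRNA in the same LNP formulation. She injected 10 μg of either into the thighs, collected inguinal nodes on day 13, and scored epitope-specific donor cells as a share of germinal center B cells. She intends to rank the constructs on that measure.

Her design is sound. A shared intramuscular route can produce a false negative when one arm is soluble apex trimer in Sigma adjuvant, which may need intraperitoneal delivery and a spleen readout to reveal its activity. Both of her arms are mRNA-LNP, which primes rare precursors well from muscle, so that concern does not apply. Holding route, dose, and tissue constant helps isolate the difference between constructs. She should rank them as planned, showing the variation between mice, and needs no intraperitoneal group.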